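Cardiac electrophysiologists would expect ranolazine to shorten a heart cell's electrical impulse, since it blocks a sodium current that sustains it. In mice it lengthens the impulse, probably through other, unidentified currents. In general, a drug's effect sums all its actions, whichever one it is sold for.

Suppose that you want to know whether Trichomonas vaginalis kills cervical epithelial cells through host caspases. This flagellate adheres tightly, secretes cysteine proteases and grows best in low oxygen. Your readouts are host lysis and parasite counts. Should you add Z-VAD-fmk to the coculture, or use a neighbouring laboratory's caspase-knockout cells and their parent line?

A dissolved inhibitor reaches both organisms, so two effects could be read as one.

| Role | Heart cell | Coculture |
|---|---|---|
| Blocker | Ranolazine | Z-VAD-fmk |
| Intended target | Late sodium current | Caspases |
| Possible extra target | Other currents | Parasite proteases |
| Error | Role looks reversed | Role may look too large |

Cross-inhibition needs testing in this parasite. However, Z-VAD-fmk does inhibit purified staphopain A, a Staphylococcus aureus protease that promotes apoptosis-like epithelial death, so protection may come from disarming a microbe without changing its numbers.

Choose the knockouts, which leave the parasite's enzymes alone, and image whether caspase activation precedes rupture in the parent line. Before interpreting any drug experiment, titrate Z-VAD-fmk against purified parasite proteases across the working dose, with vehicle, no-enzyme and E-64 controls.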